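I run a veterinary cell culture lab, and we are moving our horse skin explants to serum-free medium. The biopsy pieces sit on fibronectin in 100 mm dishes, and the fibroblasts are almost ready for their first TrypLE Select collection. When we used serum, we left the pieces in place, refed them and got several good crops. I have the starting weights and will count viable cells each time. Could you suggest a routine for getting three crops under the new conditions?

The main change I would make is to reapply fibronectin after each crop. Your serum was supplying attachment proteins at every feed. A few minutes of TrypLE can leave a coated dish poorly adhesive, probably by stripping it, and your new medium may not make good the loss. A healthy first crop could then be followed by very little, even with fibroblasts still leaving the skin. Do not rely on the matrix they have deposited.

Begin by drawing off the medium and rinsing with saline that lacks calcium and magnesium. Incubate in 1× TrypLE Select at 37°C just until the outgrowth detaches, with a limit of roughly seven to eight minutes. Dilute and recover the cells, then rinse off the remaining enzyme, taking care to leave the biopsies attached.

Now flood each dish, tissue included, with about 5 mL of 10 µg/mL fibronectin in saline. Give it 30 minutes at 37°C, replace it with complete serum-free medium, and put the dish back in the incubator. If you prefer to skip the wait, add fibronectin at 10 µg/mL to the fresh medium instead. Take the next crop near confluence, and treat the surface again before the third.

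Watch the biopsy edges in the meantime. Flat cells moving outward are a good sign. Balls of cells and empty plastic suggest that they cannot grip, and time-lapse footage of cells emerging and retreating would strengthen that reading.

This advice comes from sparse observations of heart explants, and not every serum-free system shows the problem, so horse skin needs its own test. Share tissue from several horses by weight among ordinary refeeding, the 30-minute coat and supplemented medium. Compare viable cells per milligram, and divide each second crop by its first. Plan from those figures, and expect only one dependable crop from any dish that gets no new fibronectin.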